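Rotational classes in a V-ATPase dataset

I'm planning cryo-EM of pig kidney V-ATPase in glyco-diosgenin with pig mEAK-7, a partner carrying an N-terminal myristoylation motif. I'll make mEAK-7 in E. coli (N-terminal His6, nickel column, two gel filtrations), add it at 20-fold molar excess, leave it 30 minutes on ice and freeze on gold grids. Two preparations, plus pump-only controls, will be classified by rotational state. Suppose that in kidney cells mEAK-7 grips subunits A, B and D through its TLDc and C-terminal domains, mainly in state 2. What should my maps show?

We should first ask what the bacterial protein lacks. E. coli will not myristoylate it, and an N-terminal His6 tag blocks the required terminal glycine anyway. In cells, that lipid would concentrate mEAK-7 at the membrane. The proposed contacts, however, use the TLDc and C-terminal domains to grip V1, well away from the membrane, so we have lost an anchor while keeping the binding surfaces.

Can concentration make up for it? If we assume roughly 2 to 10 mg/ml of a 1 MDa pump, we have 2 to 10 µM enzyme and 40 to 200 µM mEAK-7. Even a dissociation constant of 10 µM would give about 80 to 95% occupancy of receptive pumps. Binding would have to be much weaker to vanish from classification. A modest association rate of 10,000 per molar per second gives binding within seconds, so 30 minutes is ample.

Could the pumps be stuck in the wrong state? Without ATP they will hardly rotate, so mEAK-7 may be unable to collect them all in state 2. But resting preparations normally contain all three states, and we need only the existing state 2 population.

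We should therefore see extra density mainly in the state 2 maps from both preparations, with the TLDc domain against subunits A and B and the C-terminal region reaching towards D. States 1 and 3 should show little or none, and pump-only controls should lack comparable density. The tagged N terminus will probably be unresolved, and the state proportions need not change much.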